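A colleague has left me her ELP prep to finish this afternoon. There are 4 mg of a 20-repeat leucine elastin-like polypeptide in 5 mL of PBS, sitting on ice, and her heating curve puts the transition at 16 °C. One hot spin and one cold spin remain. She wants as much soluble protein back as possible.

That 16 °C only tells me where assembly starts. Unlike longer versions, this chain may stay aggregated when chilled and leave with the debris. I'll dilute to 12 mL first, getting under 0.4 mg/mL, then warm briefly, spin, and ice the pellet immediately. Once it is resuspended in another 12 mL of cold PBS, it gets half an hour of bath sonication on ice before the cold spin. Since reports disagree, I'll spin a sample, check both fractions by gel, and sonicate longer if product still sediments.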